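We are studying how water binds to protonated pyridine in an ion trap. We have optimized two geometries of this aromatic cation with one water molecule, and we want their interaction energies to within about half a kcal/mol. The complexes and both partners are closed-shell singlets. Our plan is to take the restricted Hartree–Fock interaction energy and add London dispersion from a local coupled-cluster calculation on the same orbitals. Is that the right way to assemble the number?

Interaction energies arise as small differences between the energy of a complex and the energies of its parts. Hartree–Fock describes the electrostatics, exchange repulsion and polarization in that difference, but misses dispersion, which comes from correlated electron motion on the two partners. The HFLD method adds it back:

ΔE_int = E_ref(complex) − E_ref(cation) − E_ref(water) + E_disp.

The dispersion step needs a restricted determinant. In a radical, this creates a choice, because the unpaired electron acts differently on the two spins, and unrestricted Hartree–Fock (UHF) gives a different energy from a restricted determinant. There, one should take E_ref from UHF by default, use restricted orbitals only for dispersion, and consider restricted energies if spin contamination proves strong.

Here, however, every species is a closed-shell singlet. Protonation adds no unpaired electron. With a stable closed-shell solution, both spins occupy the same spatial orbitals, so UHF reduces to restricted Hartree–Fock (RHF). There is no choice to make, and your plan is right.

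1. Compute the RHF energy of each complex.
2. Compute each partner at its geometry in that complex, using the full basis of the complex. Subtract both energies to obtain the counterpoise-corrected reference interaction.
3. Compute E_disp from the RHF orbitals, using TightPNO with TCutPNO = 10⁻⁸.
4. Do this with aug-cc-pVTZ and aug-cc-pVQZ, extrapolate to the basis set limit, and add the two terms. Do not extrapolate the pair natural orbital space, since HFLD does not converge smoothly with it.

The sum leaves out nondispersive correlation and triple excitations, on the assumption that they roughly cancel. As with any use of the method, a DLPNO-CCSD(T) calculation on one geometry will show whether that holds to the accuracy you need.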